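In flow cytometry of live cells expressing mCherry-GFP-LC3, mCherry is not always a stable reference, and the usual ratio of the two colours can hide real autophagic flux. In MCF-7 cells, mCherry falls almost as much as GFP after six hours of starvation. A ratio cancels any proportional change the channels share, so a 20% GFP loss alongside a 15% mCherry loss becomes a shift of only about 6%. Several autophagy inducers and inhibitors also move both channels in the same direction, so a drug comparison read by ratio alone can make active compounds look weak or inactive. Be alert whenever your analysis treats mCherry only as an expression control, especially if the ratio barely moves.

At six hours, both starvation losses depend largely on lysosomal acidification and not on the proteasome. GFP loss likely reflects quenching as autolysosomes form, and mCherry loss likely reflects the degradation that follows, although reduced reporter synthesis could contribute.

Score GFP loss and mCherry loss separately, each against its matching fed or starved control. This keeps shared changes that the ratio of population means misses. Taking the ratio cell by cell reduces expression noise, but still cancels shared changes.

Treatments can also shift fluorescence nonspecifically. A workable correction is to give every treatment in parallel to cells expressing mCherry-GFP without LC3. For each line and channel, divide the treated mean intensity by that of its matching control. Then divide the LC3 line's value by the value from the line without LC3, and subtract the result from one. A positive score means less signal remains than in the matching control, and a negative score means more remains.

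The channels do not always move together. By sixteen hours of starvation GFP has fallen much further than mCherry, and some drugs at high doses lower only GFP. In those cases a ratio keeps most of the response. In other cell types, with related tandem reporters or under new treatments, do not assume that mCherry is stable.

Results differ between labs, so check both channels and their ratio in your own line, fed and starved, with and without 0.1 μM bafilomycin A1, at six hours or your planned time point. If mCherry falls enough to flatten the ratio and bafilomycin prevents that fall, score the channels separately against the line without LC3. If mCherry stays stable, keep the ratio and watch both channels whenever you add a treatment.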